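When you count dairy herds that obtain medically important antimicrobials in feed, feed mill invoices and a one-off producer interview can name exactly the same herds and both be incomplete. Confirming invoices by interview therefore doesn't validate the count. Where these drugs are rarely used and veterinarians occasionally sell premixes, both sources can miss roughly half the herds that obtain them, or a few in every hundred herds overall. That size rests on very few herds, so don't use it as a correction factor.

Invoices miss these herds because premixes bought directly from a veterinarian bypass the mill. Why interviews also miss them is unknown, though an interview held partway through the period can't capture later purchases. If you contact only the mills that producers name, the two sources aren't independent either.

Add veterinary records, which find herds that the other two sources miss.

1. Collect prescriptions and premix sales from every practice serving each herd. Include handwritten prescriptions and earlier ones that are still valid.
2. Match each prescription to a mill delivery, a veterinary sale or no purchase. Some prescriptions go unfilled, but check veterinary sales before concluding that one did.
3. Match deliveries back to prescriptions. Keep the invoices, because a few medicated feeds arrive without a valid prescription for that herd.
4. Count herds with a purchase or reported use in any source, and list unfilled prescriptions separately. A purchase doesn't prove that the drug was fed.
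5. Compare sources separately for medically important drugs, because pooling them with ionophores hides the gap.

In interviews, try asking specifically about outbreak treatments and veterinarian-supplied products added to feed or milk, but don't count on this to recover the missing herds.

Prescriptions are imperfect for amounts: some lack fields, differ from the delivered concentration, or give the validity period as the treatment duration. Check these before calculating quantities.

If you need only population figures for all in-feed antimicrobials together, and ionophores dominate, invoices alone suffice. All three sources then give similar herd counts and average amounts.

The undercount is known from Québec dairy herds, where every medicated feed needs a prescription. Whether it holds under other supply rules or in other livestock is open, so check there too.

Before reporting which herds obtain medically important drugs, compare veterinary records with your list, herd by herd. If extra herds bought products, add them and keep collecting those records. If complete records show none, this route isn't biasing that period's count. If you can't get the records, report the count as a minimum.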